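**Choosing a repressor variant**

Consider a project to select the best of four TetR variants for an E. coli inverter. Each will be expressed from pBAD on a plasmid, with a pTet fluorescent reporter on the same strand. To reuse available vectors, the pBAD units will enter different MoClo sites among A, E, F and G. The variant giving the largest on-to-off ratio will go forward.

Most people would rank the ratios directly. However, the four-base scar preceding pBAD can change its output more than tenfold, so a good repressor behind F may look poor. Make expression comparable first. Place 36 random bases between scar and promoter, screen about two 96-well plates against target induced and uninduced levels with the regulator present, and retest and sequence matches. Do this for every promoter, and reuse the chosen parts across variants. Roughly twofold differences between layouts can remain, so measure the finished circuits and settle close rankings in one shared layout.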